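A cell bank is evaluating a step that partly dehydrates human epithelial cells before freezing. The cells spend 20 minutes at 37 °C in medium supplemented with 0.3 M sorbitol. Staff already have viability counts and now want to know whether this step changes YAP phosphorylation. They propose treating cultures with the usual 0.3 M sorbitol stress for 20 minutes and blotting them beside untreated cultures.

Use 0.3 M as proposed. The blot reflects opposing inputs. Near 0.1 M, OXSR1 restrains Hippo kinases, apparently without NLK, lowering YAP phosphorylation and inducing targets. From 0.2 M, LATS activation raises phosphorylation. The sign therefore depends on dose, so added sorbitol in mM should approximate the real rise in mOsm/kg. Regenerating mouse colon gives about 100, making standard doses misleading there. Here the real exposure is itself 300 mM, so expect increased phosphorylation. Laboratories report mixed results, so verify the direction against your untreated cultures.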